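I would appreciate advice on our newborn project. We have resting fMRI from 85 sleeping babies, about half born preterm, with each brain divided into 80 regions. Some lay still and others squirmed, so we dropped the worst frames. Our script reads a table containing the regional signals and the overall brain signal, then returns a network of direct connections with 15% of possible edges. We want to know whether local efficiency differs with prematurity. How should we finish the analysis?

The most valuable change is to subtract the overall signal by regression before your script estimates any connections. Assuming it uses graphical lasso, leaving that signal in the table looks sufficient, because partial correlations condition on every other column. In practice, expect it to do essentially nothing about motion. The estimator alone is sensitive to motion at roughly 5–25% density, which includes your setting, and loses most of that sensitivity only above this range.

1. Regress out drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their values one frame earlier, and the squares of those twelve. Motion dependence will survive this and your frame removal.

2. For each baby, fit every regional series as x = a + b·g + e by ordinary least squares, with g the global signal. Put only the 80 residual series in the table. This is the step that weakens the link with motion.

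3. Prepare a second table without global regression, which can itself distort the preterm contrast.

4. Adjust each baby's penalty to obtain equal densities across babies, covering about 2–50%. Equal density alone does not cancel squirming.

5. At every density, correlate local efficiency with mean framewise displacement in both versions. Resample babies with replacement, using the same draw for both, to get an interval for the difference.

6. Fit local efficiency ~ birth group + mean displacement + mean connectivity, the last being each baby's average pairwise correlation. Adjusting finished metrics works better than adjusting edges, and doing both offers no clear gain.

Report both versions. If preterm babies move differently, adjustment may absorb real biology, and some remaining association with motion may be neural. Support for this advice is narrow and comes from young adults, so let step 5 tell you how well it holds in newborns.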